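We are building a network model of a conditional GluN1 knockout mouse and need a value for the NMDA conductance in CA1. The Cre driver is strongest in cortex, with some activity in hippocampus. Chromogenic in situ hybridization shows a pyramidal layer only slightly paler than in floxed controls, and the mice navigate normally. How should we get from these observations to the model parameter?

Each neuron recombines separately. If a fraction p loses both alleles and the rest retain conductance g, mean conductance is (1−p)g. Staining does not follow 1−p, because color develops nonlinearly and expressing cells probably mask their neighbors. Those cells may also sustain navigation, so p could be around one half.

Measure p by patching neurons in magnesium-free solution with glycine and GABA blockers. Divide the number whose synaptic events all vanish in NBQX by the number tested, checking that control cells retain slow, D-AP5-sensitive events. Give that fraction of model neurons zero synaptic NMDA conductance.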